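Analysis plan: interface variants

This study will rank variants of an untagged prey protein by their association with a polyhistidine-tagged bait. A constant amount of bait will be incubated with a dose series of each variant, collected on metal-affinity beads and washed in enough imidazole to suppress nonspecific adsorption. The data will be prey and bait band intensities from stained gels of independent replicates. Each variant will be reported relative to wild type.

The imidazole that lowers background can also release bait, and that loss may be smaller when prey is bound. Recovered bait is therefore a possible outcome of binding, and dividing by it could pull defective variants toward wild type. Evidence for this effect is limited, so controls will determine whether it applies.

The primary measure will be bound prey at fixed bait input, defined as prey recovered with bait minus prey recovered without it. Each variant and dose will have its own bait-free blank. Both proteins will be calibrated in pmol using their own same-gel standards. Bead volume, washing and the fraction loaded will not vary. Relative binding will equal bound variant divided by bound wild type at the same dose.

Bait recovery will appear in its own panel, beside a prey-free control. A consistent dependence on dose or variant will rule out normalizing to it. Agreement with that control within replicate scatter will permit normalization.

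Both calculations will be compared as a sensitivity check. Rankings will be considered semiquantitative, and defects will be verified with another capture format.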